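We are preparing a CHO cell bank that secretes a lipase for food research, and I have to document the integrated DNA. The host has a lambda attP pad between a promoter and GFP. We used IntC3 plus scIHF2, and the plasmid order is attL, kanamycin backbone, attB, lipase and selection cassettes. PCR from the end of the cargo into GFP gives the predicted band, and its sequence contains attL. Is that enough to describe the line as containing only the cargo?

**Best answer:** No, because that junction also appears when the kanamycin backbone is present. IntC3 can use the donor's attL in preference to attB and integrate everything. Opening your plasmid there predicts promoter, attP, backbone, unused attB, cargo, attL, GFP. That tendency is known from limited work in human cells, so test it in your hamster line.

The upstream end decides the matter. Pair a pad promoter primer with a backbone primer in one tube and with a cargo-start primer in another. A backbone product containing attP supports whole-plasmid entry through attL. A cargo product containing attR, together with your existing band, supports a backbone-free insert. Include a backbone-to-GFP reaction to catch whole-plasmid entry through attB. Growth under selection cannot settle this.

Do these tests on subclones, sequence both ends, check the interior by PCR, and establish copy number with a Southern fragment reaching into host DNA.

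If the bank must lack bacterial sequences, build in a removal step, such as Cre acting on a loxP-flanked backbone, and verify the deletion before banking.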